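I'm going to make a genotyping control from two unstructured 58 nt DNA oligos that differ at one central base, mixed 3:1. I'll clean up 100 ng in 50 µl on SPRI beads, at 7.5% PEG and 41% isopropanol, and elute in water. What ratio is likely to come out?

You're passing a mixture through a step that returns only part of it. That can shift proportions, provided the components differ in whatever governs retention. With SPRI beads, length governs it strongly: under your conditions, equal amounts of a 37-mer and a 58-mer come out near 1:7, because the shorter strand needs more isopropanol to bind.

Your oligos are the same length, however, and one substituted base gives the beads essentially nothing to choose between. The portion lost will have the same makeup as the portion kept.

Expect 3:1, with roughly 80 ng recovered in total. Add 87 µl of bead suspension (20% PEG, 2.5 M NaCl) and 95 µl of isopropanol, then wash and elute as you intended.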